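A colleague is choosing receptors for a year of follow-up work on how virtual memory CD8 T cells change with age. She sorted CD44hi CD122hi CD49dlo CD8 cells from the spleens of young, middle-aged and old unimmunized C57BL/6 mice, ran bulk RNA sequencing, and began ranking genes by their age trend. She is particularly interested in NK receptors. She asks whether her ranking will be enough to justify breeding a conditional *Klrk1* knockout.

Her sort did not exclude Ly49+ cells, and NK receptor genes are especially vulnerable to that omission. Ly49+ CD8 Tregs occupy a sizable part of her gate and upregulate such genes, including *Klrk1*, as they age. They also peak in middle age, while Ly49− virtual memory cells continue accumulating. Her ranking therefore confounds expression with composition and could point her toward the wrong cell type. Genotype comparisons would be vulnerable too, as only the virtual memory cells evidently require T-bet.

Before breeding anything, she should add anti-Ly49 clone 14B11 in a free channel and sort Ly49− and Ly49+ cells from that gate at all three ages. She should record their proportions per mouse and measure her candidates in each fraction. A gene merits follow-up as a virtual memory aging candidate if its trend holds in Ly49− cells. Her existing libraries describe only the mixture.

This picture has not held uniformly across laboratories, so she should also confirm on fixed aliquots that her Ly49+ cells are rich in Helios.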